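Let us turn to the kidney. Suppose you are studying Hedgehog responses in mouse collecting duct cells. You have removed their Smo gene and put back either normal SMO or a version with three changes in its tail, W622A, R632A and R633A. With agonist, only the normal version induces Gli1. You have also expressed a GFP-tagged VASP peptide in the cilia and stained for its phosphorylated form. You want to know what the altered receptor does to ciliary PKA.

The stain appears because PKA phosphorylates the peptide where it sits, in the cilium. Gli1 mRNA appears only after a longer chain of events has succeeded. Losing the transcript therefore does not tell you that the stain will be bright. In fibroblasts, this triple mutant still lowers the reporter signal, and nobody is sure why.

So make two predictions, and take two measurements. Put null, wild-type and A635S cells beside your mutant, with similar amounts of ciliary SMO. Why A635S? It is designed to convert the pseudosubstrate into a real substrate, and it does weaken suppression, though not necessarily completely.

Give SAG, then enough forskolin for an intermediate response. Subtract nearby background from both channels, divide phospho-VASP by GFP, and measure Gli1 in sister wells. If you get dim cilia without transcription, report both, and do not conclude that PKA binding is normal.

Remember that laboratories have had mixed results, and kidney cells may behave differently. Let your own controls establish whether the pattern carries over.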